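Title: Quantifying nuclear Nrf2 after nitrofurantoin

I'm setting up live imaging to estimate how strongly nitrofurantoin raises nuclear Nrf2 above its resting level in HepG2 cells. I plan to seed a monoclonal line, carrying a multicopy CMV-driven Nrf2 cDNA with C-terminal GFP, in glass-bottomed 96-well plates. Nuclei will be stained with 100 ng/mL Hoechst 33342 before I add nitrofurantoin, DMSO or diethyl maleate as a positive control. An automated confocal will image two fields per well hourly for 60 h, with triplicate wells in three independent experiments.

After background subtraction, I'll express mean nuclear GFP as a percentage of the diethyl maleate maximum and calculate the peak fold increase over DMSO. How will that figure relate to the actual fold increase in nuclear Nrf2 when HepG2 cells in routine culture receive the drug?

Resting Nrf2 is low because a limited pool of Keap1 continually sends it for degradation. A fold increase depends heavily on that small denominator, so it matters whether your reporter changes it. Multiple CMV-driven copies can supply enough Nrf2 to strain Keap1, raising resting nuclear levels and compressing the fold response. They could also let mild stress cause accumulation that normal cells would avoid. The GFP tag and the particular clone may shift turnover further.

DMSO and diethyl maleate wells share this altered balance, so normalising to them cannot recover normal behaviour. Indeed, the diethyl maleate scaling simply cancels when you calculate the fold increase.

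Your figure will therefore describe this clone's response, and cannot be converted into the fold increase in ordinary HepG2 cells. An underestimate is plausible, but it is not a safe lower bound. Use the reporter to choose doses and times, then obtain the number from endogenous Nrf2 in parental cells, using nuclear-fraction westerns or validated immunofluorescence.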